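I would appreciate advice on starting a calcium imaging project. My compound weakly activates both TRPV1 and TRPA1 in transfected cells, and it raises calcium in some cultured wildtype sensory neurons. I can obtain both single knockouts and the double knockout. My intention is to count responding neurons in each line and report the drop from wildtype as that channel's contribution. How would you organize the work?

Begin with a small run in all four genotypes, because a knockout may lose more than its own channel's contribution. With the nitric oxide donor SNAP, neurons lacking TRPV1 can lose practically all their TRPA1 responses too, while still reacting to a large dose of mustard oil. Short-term TRPV1 inhibition has a much milder effect.

That finding is not well replicated, and the wider literature is mixed. Your compound's weakness does not predict it either, since lidocaine and hemin recruit many TRPV1 knockout cells. Measure how large the responses are as well as how many occur, because cells can cross threshold with diminished signals.

Most importantly, run wildtype cells alongside, adding 1 µM BCTC for TRPV1 or 100 µM AP-18 for TRPA1 three minutes ahead of your compound. When deletion erases something that an effective blocker of the same channel leaves, suspect the partner channel.

In that event, compare knockouts with and without a ten-minute pretreatment of 100 µM forskolin and 50 µM m-3M3FBS. Returning responses implicate the partner, provided pretreated double knockouts respond to ATP but not to your compound.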